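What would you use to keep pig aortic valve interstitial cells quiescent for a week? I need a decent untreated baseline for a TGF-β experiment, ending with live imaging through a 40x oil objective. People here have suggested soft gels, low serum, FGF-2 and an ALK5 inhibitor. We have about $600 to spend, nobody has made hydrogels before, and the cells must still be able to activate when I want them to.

I'd use low serum plus FGF-2 on collagen-coated #1.5 glass-bottom dishes. That suits your objective, is reversible, and should fit your budget.

1. Seed passage 1 to 3 cells at about 10,000 to 20,000 per cm², and let them attach overnight in normal medium.

2. Switch to 1 to 2% FBS with 10 ng/mL FGF-2 for the week. Feed at least every two days, adding FGF-2 from frozen aliquots because it decays quickly at 37 °C.

3. Wash out FGF-2 about 24 hours before stimulation, since it opposes TGF-β.

4. Give 2 to 5 ng/mL TGF-β1 for 48 to 72 hours in 1% FBS, with identically washed vehicle controls.

Pilot this with and without TGF-β, scoring α-SMA stress fibers. Expect some activation on glass, and seed more sparsely if FGF-2 drives the cells to confluence.

If the baseline stays high, add the ALK5 inhibitor SB431542 at 5 to 10 µM during maintenance. It blocks the receptor you want to stimulate, so wash it out thoroughly a day ahead and confirm that the response recovers.

Soft gels are better if you need a near-native baseline, but buy them precast on thin glass and check their thickness, since an oil objective may not focus through them.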